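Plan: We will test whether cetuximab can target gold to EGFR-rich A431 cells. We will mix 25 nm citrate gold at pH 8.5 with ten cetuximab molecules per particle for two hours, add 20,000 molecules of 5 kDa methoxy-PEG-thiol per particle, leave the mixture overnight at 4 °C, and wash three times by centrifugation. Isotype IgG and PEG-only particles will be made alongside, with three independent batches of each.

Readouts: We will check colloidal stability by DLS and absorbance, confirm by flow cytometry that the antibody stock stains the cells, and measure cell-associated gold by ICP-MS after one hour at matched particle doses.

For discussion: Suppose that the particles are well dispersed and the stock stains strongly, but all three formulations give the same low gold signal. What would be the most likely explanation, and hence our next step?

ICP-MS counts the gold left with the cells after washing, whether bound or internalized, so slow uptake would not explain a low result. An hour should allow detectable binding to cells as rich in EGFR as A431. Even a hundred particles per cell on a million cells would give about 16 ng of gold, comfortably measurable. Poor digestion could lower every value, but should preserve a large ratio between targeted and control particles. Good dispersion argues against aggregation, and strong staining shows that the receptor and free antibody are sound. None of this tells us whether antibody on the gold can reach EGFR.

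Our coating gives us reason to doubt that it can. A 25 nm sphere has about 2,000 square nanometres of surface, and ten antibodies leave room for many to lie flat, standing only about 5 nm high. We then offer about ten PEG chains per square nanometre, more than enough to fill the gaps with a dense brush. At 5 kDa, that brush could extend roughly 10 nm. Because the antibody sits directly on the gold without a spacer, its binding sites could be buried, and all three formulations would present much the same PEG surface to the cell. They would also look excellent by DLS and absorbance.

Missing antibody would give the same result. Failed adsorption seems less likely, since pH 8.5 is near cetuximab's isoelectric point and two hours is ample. But would antibody that adsorbed in those two hours still be there the next morning? We have given it no anchor, and we then add more thiol than the whole surface can hold. Sulfur binds gold strongly, and nothing confines it to the gaps. As individual protein contacts loosen, PEG can occupy those sites and prevent them from reforming, so even an antibody with many contacts could be lost overnight. Three washes would remove it and leave well dispersed particles identical to our PEG-only control.

We would suspect this loss first, since the dense brush needed for burial is itself competing for the antibody's footing. Reports on how well adsorbed antibody survives backfilling are mixed, so our next step is to measure it. We would strip washed particles with DTT, heat them in SDS and compare the extract with known amounts of cetuximab by SDS-PAGE. Substantial retention would reopen the question of masking. If little or none remains, we would rebuild the conjugates with a PEG linker that ends in a gold-binding sulfur group.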